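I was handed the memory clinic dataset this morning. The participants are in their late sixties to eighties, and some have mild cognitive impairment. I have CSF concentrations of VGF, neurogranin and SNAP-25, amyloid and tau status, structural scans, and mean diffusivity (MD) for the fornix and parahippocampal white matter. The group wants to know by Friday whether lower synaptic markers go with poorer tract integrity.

Ordinarily I would threshold on fractional anisotropy, regress MD on each marker with demographic, pathology and white matter volume covariates, and take a negative slope as support. The flaw is that enlarged ventricles could give me that slope despite all those precautions, by diluting the markers and letting CSF signal into tract voxels. The fornix, lying right against the ventricles, worries me most.

I need ventricular size relative to head size, so I'll segment both volumes and save V, the standardized residual of ventricular volume ~ intracranial volume. After plotting V against the markers and MD, I'll run all six marker and region models with and without it, on identical rows. One marker surviving won't vouch for the others.

I'll tabulate the paired estimates, their intervals, and 1 − (estimate with V / estimate without V). A lost p-value alone could just mean less precision. Then I'll repeat everything without the impaired participants.

Stable estimates get reported as independent of ventricular size. Much smaller ones get reported as inseparable from enlargement. I won't call them false, because V may absorb real degeneration too.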